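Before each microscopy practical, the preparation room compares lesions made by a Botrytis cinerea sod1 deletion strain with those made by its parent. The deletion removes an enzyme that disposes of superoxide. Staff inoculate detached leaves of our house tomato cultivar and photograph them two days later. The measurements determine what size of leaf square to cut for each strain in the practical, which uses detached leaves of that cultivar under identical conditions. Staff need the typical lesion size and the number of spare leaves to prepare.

The apparent defect of a detoxification mutant depends on the leaf it is tested on. Detached tomato can hide weaknesses that show on attached bean, Nicotiana benthamiana or Arabidopsis. That causes trouble when a tomato result is used to judge whether a gene matters for infection generally, and such claims need several hosts and a strain × host analysis.

Here, the measurements only have to predict lesions on the same detached tomato leaves under the same conditions. Nothing is being extended to another host, so the ordinary assay is the right one.

1. Take leaves of the age and cultivar the class will receive. Matching the practical's material is what makes the prediction useful.
2. Check that both strains germinate and grow normally, so that a deteriorated stock does not distort the estimate.
3. Suspend ungerminated conidia at 100,000/mL in Gamborg's B5 with 25 mM glucose. Keep the germination stage the same for the class, because it affects oxidant tolerance.
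4. Apply 20 µL droplets of both strains to leaves from five plants, with at least three droplets per plant and strain. Perform three runs to capture ordinary variation between batches.
5. Measure at 48 hours, when the students will cut their samples. Record the full lesion width, since it must fit inside the square, and note the fraction of droplets that form lesions.
6. Summarise each strain by plant and run, because droplets on one plant are not independent. Choose squares that hold the larger lesions with a healthy margin.
7. Divide the number of lesions needed by the fraction of successful droplets, and add a few spares to allow for handling damage.

If the strains give similar lesions, use one square size for both. Label the record with the cultivar, tissue and scoring time, and proceed without extra hosts or burst-impaired plants.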